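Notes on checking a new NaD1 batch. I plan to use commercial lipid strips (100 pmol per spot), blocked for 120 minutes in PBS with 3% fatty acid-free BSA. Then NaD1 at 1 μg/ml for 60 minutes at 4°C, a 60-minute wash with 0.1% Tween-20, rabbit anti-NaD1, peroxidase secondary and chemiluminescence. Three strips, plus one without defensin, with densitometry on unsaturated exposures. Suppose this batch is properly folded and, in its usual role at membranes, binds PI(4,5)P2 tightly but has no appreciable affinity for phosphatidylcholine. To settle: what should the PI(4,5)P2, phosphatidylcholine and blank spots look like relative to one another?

My first concern is presentation. A dried spot of pure PI(4,5)P2 is a dense patch of negative charge, and a cationic defensin could stick there even if it ignored the same lipid diluted in a bilayer. But I am supposing that this batch already binds PI(4,5)P2 tightly in membranes, so any extra electrostatic attraction would only strengthen a real signal. To reverse the result, the strip would have to hide the headgroup or make phosphatidylcholine attractive. Neither is likely, since the headgroups are accessible and phosphatidylcholine has no net charge.

Could the hour in Tween-20 remove the signal? It might remove some lipid or weakly bound protein, but erasing the contrast would take nearly complete loss. With 100 pmol per spot, tight binding and enzymatic detection, that seems unlikely under these ordinary overlay conditions.

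I therefore expect a strong PI(4,5)P2 spot, with phosphatidylcholine at or near the blank, on all three strips. The strip without defensin should show only background at all three positions. Other phosphoinositides or anionic lipids may also light up without implying a bad batch. I would read the pattern as qualitative confirmation of lipid binding, without converting spot intensities into membrane affinities.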